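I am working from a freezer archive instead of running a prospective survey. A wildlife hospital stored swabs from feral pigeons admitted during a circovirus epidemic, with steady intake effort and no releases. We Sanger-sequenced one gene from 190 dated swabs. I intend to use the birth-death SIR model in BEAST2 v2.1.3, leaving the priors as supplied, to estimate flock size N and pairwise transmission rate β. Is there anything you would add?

What stands out is that you want N and β separately from that version's default priors. Archived or fresh, such data can return roughly five times the true N and a tenth of β, with healthy-looking chains. Add kernel-based approximate Bayesian computation for those two, keeping BEAST2 for its better removal and sampling estimates.

Root and date a bifurcating maximum-likelihood tree. Per candidate parameter set, simulate ten trees and randomly trim them to 190 tips. Ladderize everything and make each tree's branches average one.

Score between-tree internal node pairs as Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright), where d² adds the squared child-branch differences. Give tips and mismatched configurations zero. Total these as K, then average K(A,B)/√[K(A,A)K(B,B)] over simulations for k.

Make 10,000 symmetric proposals under uniform priors, accepting proposal t with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t).

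Suspect bias if βN is similar but BEAST2's flock is much larger. Other groups' experience is mixed and the evidence slim, so try both pipelines on simulated single-gene alignments first.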